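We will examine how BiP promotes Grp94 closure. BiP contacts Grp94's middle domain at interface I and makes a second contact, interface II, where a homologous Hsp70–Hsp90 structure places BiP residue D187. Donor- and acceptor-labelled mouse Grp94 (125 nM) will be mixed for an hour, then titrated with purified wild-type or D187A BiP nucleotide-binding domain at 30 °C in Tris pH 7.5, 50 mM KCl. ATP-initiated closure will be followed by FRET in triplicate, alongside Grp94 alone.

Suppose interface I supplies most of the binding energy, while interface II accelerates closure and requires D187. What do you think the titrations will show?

Your comparison assumes that the two BiP domains differ only at interface II, so the first question is whether D187A could also weaken interface I, for example by altering folding or the nucleotide-dependent arrangement of the lobes. To mimic a loss of acceleration, it would have to leave Grp94 mostly unoccupied even at the top of a titration that saturates with wild type. That would take roughly a tenfold to hundredfold loss of affinity. It is a lot to ask of one surface alanine at a separate contact, and on your premise, losing interface II itself costs little binding energy. A modest loss would only shift the curve to the right, leaving acceleration visible at high concentrations.

The other difference is what comes with the added protein. Storage buffer and any carried-over ADP rise through the titration and are absent from Grp94 alone, so they do not automatically cancel. However, micromolar ADP should matter little against the usual large excess of ATP, and with matched buffer neither is likely to erase stimulation by just one of the two proteins.

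I would expect wild type to increase the ATP-initiated closure rate in a concentration-dependent way, approaching a plateau well above the slow rate of Grp94 alone. D187A should give a nearly flat titration, staying at or near that basal rate even at concentrations where it occupies interface I. Grp94 should still close with ATP, so the distinction will be clearest in the rates, and adding more mutant should not restore the wild-type maximum. If some stimulation remains, its midpoint should be broadly similar to that of wild type or modestly higher. A completely flat curve cannot itself report affinity, but your model also predicts that excess D187A will compete with wild type and pull the closure rate back toward baseline, which would demonstrate the retained binding.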